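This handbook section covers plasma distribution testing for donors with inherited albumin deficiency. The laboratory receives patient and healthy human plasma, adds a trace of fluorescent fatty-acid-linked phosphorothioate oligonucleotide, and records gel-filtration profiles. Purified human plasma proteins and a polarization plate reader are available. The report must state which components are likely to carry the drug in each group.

The usual approach labels the 60–80 kDa peak albumin and reassigns its cargo to lipoproteins in deficient plasma. This overlooks similarly sized backbone binders, which can hold the peak in place.

1. Measure conjugated and unconjugated Kd values by polarization with 2 nM probe. Include albumin, HDL, LDL, transferrin and histidine-rich glycoprotein (HRG), because binding need not involve the lipid.
2. Quantify these components in each plasma, since other proteins may rise when albumin is missing.
3. Calculate w = C/Kd, where C is molar binding-site concentration, and each share as w/(1 + Σw). This step matters most, because a scarce, tight binder can beat an abundant, weak one.
4. Sum shares within each elution window, since the column merges similarly sized carriers.
5. Run whole plasma beside free-probe and unconjugated controls, because isolated lipoproteins can bind tightly yet carry little.
6. Deplete and restore candidates, since position cannot identify them.

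HRG remains unconfirmed, and limited mouse evidence may not transfer to humans. Recheck at therapeutic concentrations, where scarce carriers may saturate.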